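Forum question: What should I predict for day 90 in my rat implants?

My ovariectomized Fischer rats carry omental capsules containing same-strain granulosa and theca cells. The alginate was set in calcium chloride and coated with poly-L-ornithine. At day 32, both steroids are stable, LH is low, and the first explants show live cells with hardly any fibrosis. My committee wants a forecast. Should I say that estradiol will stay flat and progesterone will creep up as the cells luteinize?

Best answer: Allow for a partial estradiol decline beginning near day 40-60, with flat progesterone and continued gonadotropin suppression. Healthy explants cannot exclude this, because the gel itself may change, perhaps by calcifying. The outcome is inconsistent across labs for reasons nobody knows, and uncoated subcutaneous calcium beads can hold their output for twelve weeks. Test your forecast by assaying estradiol weekly until day 90. Should it fall by itself, investigate the gel before luteinization, using a mineral stain and a matched strontium-gelled group. Strontium is a promising but lightly tested remedy.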